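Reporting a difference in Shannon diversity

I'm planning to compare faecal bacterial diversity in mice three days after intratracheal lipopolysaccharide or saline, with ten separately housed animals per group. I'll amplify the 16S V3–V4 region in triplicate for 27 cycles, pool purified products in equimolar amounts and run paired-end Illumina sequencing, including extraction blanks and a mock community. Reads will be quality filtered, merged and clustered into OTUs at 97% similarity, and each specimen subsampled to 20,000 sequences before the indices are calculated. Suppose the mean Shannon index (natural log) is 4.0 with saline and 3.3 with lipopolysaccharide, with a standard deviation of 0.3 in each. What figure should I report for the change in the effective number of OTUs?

Report a reduction of about 50% in the effective number of OTUs, from roughly 55 with saline to 27 with lipopolysaccharide.

The effective number is the exponential of the Shannon index, so exp(4.0) = 54.6 and exp(3.3) = 27.1, giving a ratio of 0.50. These are geometric means because you averaged the indices before converting them. With ten mice per group, the difference of 0.7 has a standard error of 0.13 and a 95% confidence interval of about 0.42 to 0.98. That corresponds to a reduction of approximately 34% to 63%.

Subsampling to 20,000 sequences will miss some very rare OTUs, which would matter more if you were estimating total richness, but they contribute little to the Shannon index. With several hundred OTUs, the downward bias is roughly 0.01 to 0.02 and acts in the same direction in both groups, so it is negligible beside 0.7.

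You could write: "The effective number of OTUs was 50% lower after lipopolysaccharide (95% CI 34–63%; geometric means 27 versus 55)."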